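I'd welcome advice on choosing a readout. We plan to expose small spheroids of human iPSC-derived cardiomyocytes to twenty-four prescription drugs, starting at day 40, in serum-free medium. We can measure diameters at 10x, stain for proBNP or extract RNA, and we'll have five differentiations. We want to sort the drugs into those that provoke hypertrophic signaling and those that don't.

Your options lie at different distances from the signaling itself. Each intervening step is somewhere a real response can halt unseen. Behavioral researchers meet this when they count only a rat's completed premature dashes for a reward, overlooking all those it begins and abandons.

For you, a wider or brightly stained spheroid is the completed dash. Requiring one could put moderately active drugs in the wrong group. In monolayers of these cells, low-power morphology and proBNP staining can both overlook two- to fivefold induction of NPPA or NPPB. Spheroids might show growth more readily, so I only suspect that they share the problem.

I would extract RNA for every drug after 24 hours at a nontoxic dose, first checking that the yield is sufficient. Measure both genes by qPCR, with each differentiation as one replicate. Include vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, which should give a moderate response. Accept a negative only if both controls work and both genes' upper confidence limits are below a cutoff set from vehicle scatter. Image matched spheroids too, but trust their negatives only once imaging reliably picks up the moderate control.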